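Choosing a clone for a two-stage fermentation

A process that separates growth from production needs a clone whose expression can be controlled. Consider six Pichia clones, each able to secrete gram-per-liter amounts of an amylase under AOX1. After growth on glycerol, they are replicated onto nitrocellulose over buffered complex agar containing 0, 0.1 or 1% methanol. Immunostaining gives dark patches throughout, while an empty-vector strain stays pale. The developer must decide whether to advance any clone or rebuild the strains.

The first impulse is to reject all six as constitutive. However, a normally regulated strong secretor may stain fully without methanol, probably because modest derepression after glycerol loads the membrane enough to saturate the stain. Evidence for this behavior is limited, so measure regulation directly. Grow each clone in the intended growth and induction media, match culture densities, and Western blot serial dilutions of the supernatants. Compare only unsaturated bands, and advance clones with low output during growth and high output after induction. The dark patches alone justify no rebuilding.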